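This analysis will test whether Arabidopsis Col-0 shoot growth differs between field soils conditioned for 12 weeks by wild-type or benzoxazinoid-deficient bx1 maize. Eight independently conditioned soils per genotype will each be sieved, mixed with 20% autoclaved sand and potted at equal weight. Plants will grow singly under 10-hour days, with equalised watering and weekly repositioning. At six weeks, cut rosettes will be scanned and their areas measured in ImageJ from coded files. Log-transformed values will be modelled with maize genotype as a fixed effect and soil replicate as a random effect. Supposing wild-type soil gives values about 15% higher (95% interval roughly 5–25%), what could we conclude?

We would conclude that Col-0 shoots grow larger in soil conditioned by wild-type maize than in soil conditioned by bx1, with rosette area about 15% greater under these conditions. The interval excludes zero and is compatible with a gain of roughly 5% to 25%.

The inference rests on eight independently conditioned soils per genotype, and the random effect prevents plants sharing a soil from being counted as independent replicates. Equal potting, equalised watering, repositioning and coded measurement guard against systematic bias.

Area could misrepresent growth if the soils changed leaf shape, angle or overlap without changing plant size. However, all plants share one genotype and light regime, short days keep them largely vegetative, and scanning cut rosettes lays the leaves nearly flat. Area tracks shoot mass closely in such plants. Overlap increases with size, so it would tend to understate the advantage slightly. Rosette area is therefore an adequate measure, and we will report the back-transformed ratio and its interval as a positive growth feedback from wild-type relative to bx1 conditioning.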